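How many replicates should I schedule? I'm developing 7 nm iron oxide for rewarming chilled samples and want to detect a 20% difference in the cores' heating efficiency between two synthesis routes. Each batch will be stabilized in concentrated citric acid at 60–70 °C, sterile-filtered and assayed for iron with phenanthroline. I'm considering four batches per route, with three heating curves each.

Before counting replicates, look at what you will divide by. You are using the amount of an element to represent one of its forms. Whenever other forms are present, that estimate runs high, however often it is repeated. Estimates of glycolytic capacity from acid output have a similar weakness: even sugar-free cells give a reading, probably through overestimation or some unknown acid source.

In your fluids, warm citric acid can leave around half the iron dissolved or in fragments too small to heat. Both pass the filter and enter the assay. Efficiencies will read low by a factor that depends on the preparation, which could easily create or conceal a 20% difference.

Schedule one magnetometer run for every finished batch. Freeze a known volume, sweep to 5 T, correct for diamagnetism and take the zero-field intercept of the high-field line. Divide by the specific magnetization of each route's bare cores at their final size (roughly 50 A·m²/kg, but measure it and propagate its uncertainty) for magnetic oxide mass, and express heating per gram of that, with phenanthroline as a cross-check. Then choose your replicate number from the batch-to-batch scatter of those corrected values.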